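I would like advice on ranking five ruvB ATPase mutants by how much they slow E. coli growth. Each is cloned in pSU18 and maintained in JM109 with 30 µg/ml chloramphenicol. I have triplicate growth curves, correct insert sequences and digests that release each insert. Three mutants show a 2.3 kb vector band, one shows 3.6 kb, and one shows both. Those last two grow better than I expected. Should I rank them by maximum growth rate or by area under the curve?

Maximum growth rate will serve, but first rebuild the cultures, because they no longer differ only in ruvB. An intact insert with 1.3 kb of extra backbone suggests IS10 upstream of cat. IS10 has been reported in JM109 despite its listed genotype, and routine chloramphenicol doses can favour this insertion when a construct is burdensome, probably by increasing resistance. Your most harmful alleles could therefore look mild by either measure.

1. Digest your earliest DNA alongside the current preparations, separating insert from vector with enzymes that do not cut IS10. Both vector bands together indicate a mixed population.
2. Run PCR across the cat promoter and sequence it. IS10 about 50 bp ahead of the coding sequence, flanked by a 9 bp duplication, confirms the diagnosis.
3. Test whether 10 µg/ml chloramphenicol suppresses plasmid-free JM109. Go higher only as far as needed.
4. Retransform unaffected DNA for every mutant, the wild type and the empty vector. Use that low dose from the transformation plates through to the assay. This is the main change. Moving the whole set to a verified IS10-free host is also worth considering.
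5. Screen each allele separately, since a single amino acid change can alter stability. Freeze good clones promptly, save their DNA and minimise subculturing.
6. Check the dose yourself, as there is little comparative evidence. Passage the two suspect mutants at 10 and 40 µg/ml, diluting 1:1000 daily for six days. Compare daily miniprep digests with the starting DNA and a stable control plasmid.
7. Repeat the growth curves from independent verified colonies, then digest DNA from the final cultures. Mild selection reduces the risk without removing it, and insert deletions remain possible.

Fit the slope of log optical density against time during exponential growth, and divide by the wild-type value. Rank only cultures whose plasmids stayed intact, and report any repeatedly unstable allele separately.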